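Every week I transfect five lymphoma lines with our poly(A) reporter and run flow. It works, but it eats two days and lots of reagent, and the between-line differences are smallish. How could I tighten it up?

I'd make stable reporter lines once, so the weekly job becomes sampling cultures and running flow. That also removes the variation from plasmid dose and transfection stress, and it may widen your differences. Transient poly(A) reporters can make lines look more alike than they are, possibly because processing is coupled to transcription and plasmids lack normal chromatin. The gain isn't guaranteed, so check the pools against endogenous isoform ratios for a few genes, including intronic sites.

1. Put the reporter in a piggyBac or Sleeping Beauty vector and deliver it with your current protocol, using about three parts transposon to one part transposase. Keep the DNA dose low to limit copy number.
2. Start selection after 48 hours, using a kill curve for each line (often 0.5 to 2 µg/ml puromycin). Give the marker its own promoter and poly(A) signal, and allow two to three weeks.
3. Keep pools, since clones can differ more than your lines do. Make two or three independent pools per line, freeze early, and thaw afresh every couple of months.
4. Run at matched density in log phase, with a viability dye. If the reporter has two colours, take the median per-cell ratio and normalise to a control reporter in the same line.

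For lines that transfect badly, use lentivirus at under 30% transduction. Reverse the cassette so its poly(A) signal doesn't truncate the viral genome, and expect lower titres.

If your constructs change weekly, stay transient for ranking them within a line, but scale down to 20 µl nucleofection strips or the equivalent, with one DNA prep across all five lines. Integrate the ones you need to compare between lines.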